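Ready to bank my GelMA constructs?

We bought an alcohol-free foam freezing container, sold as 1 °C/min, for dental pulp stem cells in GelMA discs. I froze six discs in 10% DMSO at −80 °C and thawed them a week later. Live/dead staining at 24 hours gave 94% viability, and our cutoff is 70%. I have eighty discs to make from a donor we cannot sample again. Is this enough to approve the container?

Approving it now could leave you with eighty discs that look alive but barely grow or secrete. Injured cells can take days to die, and containers carrying the same rating can differ roughly threefold in cooling time.

Measure yours first. Seal a probe rated for −80 °C into a dummy vial holding your working volume of medium, and load the other slots as you will for banking. Run the whole procedure about four times, including any fridge step, logging every one to five minutes. Divide 30 °C by the minutes taken from −10 to −40 °C, and look for about 1 °C/min. Reaching −80 °C within an hour is a warning, so add insulation or thermal mass, or change containers, and repeat.

With the setup fixed, compare pilot discs with unfrozen ones at 24 and 96 hours for death, spreading, VEGF secretion and total cells. Calculate totals as density times gel volume, because shrinkage mimics growth. Evidence linking rate to delayed damage in gels is limited, so let that pilot decide.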